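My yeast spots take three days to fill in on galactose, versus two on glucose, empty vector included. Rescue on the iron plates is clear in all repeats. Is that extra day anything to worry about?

No, that's normal. Yeast grows more slowly on galactose, and cells coming from glucose need time to switch on their GAL genes. Your empty vector shows the same delay, so it isn't caused by your insert.

Keep scoring at day three, comparing each construct with the controls on the same plate. With clear rescue in every repeat, you can photograph them for the figure and give the incubation time in the legend.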